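Leave histidine out of its medium, and the yeast X-33 slows down. Although sold as wild type, it descends from a mutagenised strain and makes this amino acid inefficiently. Someone evaluating a carbon source with it could blame the food for a limitation of the strain.

In fission yeast, a gene that normally spreads by killing rival spores may seem ineffective when tested in a stock with an unsuspected antidote, probably acquired through gene conversion. In each case, the thing being evaluated is marked down for a property of the stock used to evaluate it.

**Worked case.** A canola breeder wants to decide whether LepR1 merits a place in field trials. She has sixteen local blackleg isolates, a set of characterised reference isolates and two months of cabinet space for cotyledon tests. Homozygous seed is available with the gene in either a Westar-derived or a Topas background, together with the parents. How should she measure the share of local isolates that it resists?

LepR1 is now under evaluation, and the canola line corresponds to the yeast stock. An unfavourable background would shrink the gene's apparent coverage and might eliminate it from the programme. The analogy cannot identify which background is unfavourable, and the mechanism in canola is unknown.

As a matter of observation, it is the Westar-derived one. Some avirulent isolates score 7–8 out of 9 there, compared with 3–4 in Topas. Because others score low in both, one successful reference offers no assurance.

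She should use Topas-LepR1, setting cutoffs with several avirulent references and a virulent one. She should score about 32 lesions per isolate at 10 and 14 days, requiring plain Topas to exceed about 8 at the end. An isolate should count against the gene only if disease on Topas-LepR1 approaches that level.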